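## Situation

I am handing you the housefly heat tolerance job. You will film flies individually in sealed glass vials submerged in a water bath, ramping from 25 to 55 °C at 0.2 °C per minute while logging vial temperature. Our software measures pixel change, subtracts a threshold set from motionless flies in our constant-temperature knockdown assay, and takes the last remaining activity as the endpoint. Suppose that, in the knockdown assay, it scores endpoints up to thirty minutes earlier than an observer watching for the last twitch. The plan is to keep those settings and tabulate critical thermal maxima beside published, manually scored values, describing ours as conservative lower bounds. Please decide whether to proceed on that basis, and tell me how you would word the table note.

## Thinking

Thirty minutes at 0.2 °C per minute would be 6 °C, a large error even for a lower bound. I cannot carry that number over, though, because injury accelerates during a ramp and probably compresses the period of feeble twitching. Can I at least carry over its sign? The software should still miss small twitches, which makes it early. But a lower bound also requires that nothing exceeds the threshold after the fly stops, and a single late event would reset the endpoint.

Thermal lag could inflate the values, but I am logging vial temperature, so I drop that. Different ramp rates could spoil the published comparison, but listing them exposes that difference.

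What about the threshold itself? It comes from motionless flies at constant temperature, whereas this bath warms by thirty degrees over two and a half hours. Warming water releases dissolved gas, so bubbles can grow on the glass and detach. Optical shimmer may increase, and a dead fly's legs may contract. From general knowledge, I expect houseflies to fail around the middle forties, leaving roughly fifty minutes of filming corpses in ever hotter water. Nothing in the calibration covers that stretch. The error could therefore reverse, and my supposedly conservative values could be several degrees too high.

I do not know that this will happen, but I am confident that the lower bound claim is unsupported. Simply raising the threshold would lose more real twitches, so I need to see what the background actually does.

I will not proceed on that basis. I will first run dead flies alongside live ones through the full ramp and set the threshold from their signal at each temperature. I will then compare the resulting endpoints with blind manual scores from a subset of ramp videos. Once those numbers exist, my note will read: "Values are vial temperatures at the last automatically detected movement during heating at 0.2 °C per minute. Automated minus manual endpoints averaged [difference] °C ([limits of agreement], [n] flies). Published values were scored manually and are not directly equivalent."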